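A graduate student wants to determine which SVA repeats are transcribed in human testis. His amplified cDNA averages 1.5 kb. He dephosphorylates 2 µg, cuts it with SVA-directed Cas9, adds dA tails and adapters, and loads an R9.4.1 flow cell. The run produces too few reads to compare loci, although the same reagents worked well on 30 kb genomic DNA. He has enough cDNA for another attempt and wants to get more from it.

**1. Why would a preparation that suits genomic DNA perform poorly here?**

The number of ends has changed. In picomoles, it is approximately three times the mass in micrograms divided by the mean length in kilobases. His cDNA therefore supplies 4 pmol, against 0.2 pmol for equal genomic input.

Each end keeps its 3′ hydroxyl after phosphatase treatment. Once tailed, it probably bonds to the phosphorylated adapter strand, leaving the strand with the motor unjoined. The cDNA carries these useless adapters through cleanup, even with Short Fragment Buffer. Typically, most available pores then display adapter and fewer than a tenth read strands.

**2. How should he prepare the second library?**

Above all, he should seal the old ends before making new ones. He incubates 2 µg in 50 µL of transferase buffer with 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase. After two hours at 37 °C and 20 minutes at 75 °C, he recovers the DNA on beads.

Heat-labile phosphatase comes next, with 30 minutes at 37 °C and five at 80 °C. He then cuts for 15 minutes at 37 °C using 10 pmol of Cas9-guide complex.

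Because Cas9 goes on covering one cut end, he adds thermolabile protease, allowing 10 minutes at 56 °C and 15 at 70 °C, adjusted to the enzyme. This alone should multiply output by about four. Finally, he dA-tails, ligates, and cleans with 0.4× beads and Short Fragment Buffer.

**3. How can he tell whether it worked?**

Adapter occupancy should be barely visible in the opening 30 minutes. If it remains high, blocking was probably incomplete, whereas idle pores suggest insufficient adapted target. Reads should extend both ways from each guide site. Since the mechanism is inferred and the supporting evidence is limited, he should also compare his two runs by reads per available pore per minute.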